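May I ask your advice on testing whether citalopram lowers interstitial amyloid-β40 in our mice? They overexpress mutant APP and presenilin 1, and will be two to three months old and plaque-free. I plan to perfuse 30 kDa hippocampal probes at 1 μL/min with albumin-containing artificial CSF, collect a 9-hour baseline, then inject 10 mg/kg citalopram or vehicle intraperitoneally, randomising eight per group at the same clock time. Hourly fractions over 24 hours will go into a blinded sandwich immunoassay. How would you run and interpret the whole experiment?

I'd run it as planned, and read a sustained fall relative to vehicle as citalopram lowering interstitial Aβ40 in these mice. Let them recover from probe insertion, confirm a stable baseline, and express each fraction as a percentage of that animal's baseline mean. Compare arms with a repeated-measures model, prespecifying a summary such as the mean over hours 12–24, and verify probe placement afterwards.

Now, could overexpression distort APP processing enough to create the response? It certainly raises production, but the peptide still comes from β- and γ-secretase cleavage, and both arms carry the same transgenes. Your question is about these mice, so a difference between randomised arms answers it regardless.

The rest fits well. Aβ40 is about 4 kDa and crosses the membrane, albumin limits sticking, and there are no plaques to buffer a change. Matched injection times cover daily rhythms and handling. Since interstitial Aβ turns over within a few hours, any reduction should emerge comfortably inside your window, and overlapping curves with narrow confidence limits would argue against a sizeable effect at this dose.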